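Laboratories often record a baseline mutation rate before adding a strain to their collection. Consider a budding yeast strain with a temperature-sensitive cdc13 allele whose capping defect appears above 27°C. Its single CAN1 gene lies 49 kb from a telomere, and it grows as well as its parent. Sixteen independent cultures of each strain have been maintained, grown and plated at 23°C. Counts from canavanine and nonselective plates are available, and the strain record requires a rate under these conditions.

Convert each culture's counts to a rate before comparing strains, since raw frequencies depend heavily on how early a mutant happened to arise. Use the nonselective plates to find the final cell number N, and divide total resistant cells by N to obtain f. Solve μ = f/ln(Nμ) by iteration, then take the median and its 95% confidence interval for each strain.

A reporter at this distance needs further thought when a capping mutant is grown at a semi-permissive temperature. Under those conditions, long resection in a small subpopulation can raise its mutation rate severalfold while growth remains normal. These cultures, however, spent the entire experiment at 23°C, which is fully permissive for this allele. Their telomeres stayed capped, so no such increase is expected.

The standard calculation is therefore sufficient, and no multiplier or additional reporter strain is needed. Expect a rate close to the parent's, and enter the measured value as it stands. Record the temperature and reporter position beside it, as for any mutation rate.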